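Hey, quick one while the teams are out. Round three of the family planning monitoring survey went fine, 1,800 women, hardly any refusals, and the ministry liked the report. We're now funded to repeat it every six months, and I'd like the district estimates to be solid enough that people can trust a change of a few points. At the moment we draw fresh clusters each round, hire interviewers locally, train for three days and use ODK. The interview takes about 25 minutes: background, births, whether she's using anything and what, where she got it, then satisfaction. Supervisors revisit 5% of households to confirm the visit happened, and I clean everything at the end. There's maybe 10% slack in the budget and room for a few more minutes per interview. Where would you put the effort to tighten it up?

I'd put it first into revisiting the same clusters, then into how you ask about use. A few points per district is probably out of reach, though. At 30% prevalence and a design effect of two, a change between fresh samples carries a 95% margin of about four points overall, and ten in a district of 300 women.

1. Keep the clusters fixed, which removes much of the noise from changing villages at little cost. Following the same women helps more, if you can afford tracing and topping up.
2. Spend the extra minutes asking every nonpregnant woman about each method by name, with implant insertion or last injection date. A general "using anything?" filter can miss users, even of implants and injectables, by as much as the changes you want to track. That may not hold in your districts, so check by keeping your current question first and recording prompted answers separately. Compare with earlier rounds on the unprompted answers so that a wording effect isn't read as progress.
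3. Run daily checks by interviewer on duration, method mix and the share answering no to filter questions, while errors can still be fixed.
4. Make the revisits 10%, with someone independent privately asking the key questions again.
5. Retain good interviewers, add a field practice day, and keep them out of their home communities.

Put any remaining money into more clusters. I'd promise the ministry overall figures every six months and district estimates pooled annually with intervals, after using your three rounds to calculate what change is detectable.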